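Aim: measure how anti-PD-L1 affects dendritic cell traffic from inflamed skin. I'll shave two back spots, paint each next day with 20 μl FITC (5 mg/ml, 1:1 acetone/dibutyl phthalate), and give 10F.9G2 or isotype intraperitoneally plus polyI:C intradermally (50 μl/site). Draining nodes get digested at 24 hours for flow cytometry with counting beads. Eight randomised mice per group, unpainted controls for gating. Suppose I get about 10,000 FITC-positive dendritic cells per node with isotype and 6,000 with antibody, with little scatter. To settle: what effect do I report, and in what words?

Going from 10,000 to 6,000 is a 40% fall, so I need to decide how closely that count reflects traffic from skin. The beads give me absolute numbers, which means a change in overall node size won't distort the result as it would a percentage.

My first concern is that free FITC can drain through lymph and label resident dendritic cells. If that contributed equally in both groups, it would dilute the effect: with an illustrative 1,000 such cells per node, the true reduction would be 44%. To create the whole difference, resident labelling would have to account for at least 4,000 control cells and be strongly suppressed by antibody. At 24 hours, the brightly labelled cells should mostly be skin migrants, so that is unlikely. I can confirm it by gating on the MHC II-high, CD11c-intermediate population, remembering that polyI:C can blur that boundary.

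My second concern is that 10F.9G2 is a rat IgG2b that binds activated dendritic cells, so Fc-mediated removal or altered survival could lower the count without slowing movement. It would have to remove about two in five migrants within a day. The antibody generally acts as a blocker, so I favour reduced migration, but a node count cannot separate arrival from survival. That limits my claim about mechanism without changing the measured effect. Counting dendritic cells remaining in the skin would help if I wanted to go further.

I'll report a ratio of 0.60 with its confidence interval, averaging nodes within each mouse, and write: "Anti-PD-L1 reduced the number of FITC-positive dendritic cells in draining nodes by about 40% relative to isotype, 24 hours after FITC painting with polyI:C (about 6,000 versus 10,000 per node; eight mice per group), consistent with reduced migration from inflamed skin."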